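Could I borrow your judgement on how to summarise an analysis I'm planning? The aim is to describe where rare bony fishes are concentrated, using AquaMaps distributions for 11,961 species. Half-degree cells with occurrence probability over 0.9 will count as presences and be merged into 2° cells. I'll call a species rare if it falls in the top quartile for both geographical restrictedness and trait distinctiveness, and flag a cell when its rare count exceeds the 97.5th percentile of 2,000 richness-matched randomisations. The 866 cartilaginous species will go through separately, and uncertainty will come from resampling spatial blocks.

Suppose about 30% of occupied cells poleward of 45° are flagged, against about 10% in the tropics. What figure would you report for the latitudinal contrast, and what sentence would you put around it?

The first thing I'd check is whether a flag is equally easy to earn in both zones, since matching richness corrects the expected count without equalising power. Taking an illustrative null rate of 5%, a cell with 40 species expects two rare ones and needs about six to be flagged, a threefold excess. A cell with 1,000 expects fifty and needs about 65, only a 30% excess. That favours detection in rich tropical cells, so it is unlikely to have created your contrast. It does mean that the flagged fraction measures how often an excess is detected, rather than how large it is. Chance alone would flag at most about 2.5%, well below both figures.

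I'd also consider cell size. A 2° cell covers roughly 49,000 square kilometres at the equator, 35,000 at 45° and 25,000 at 60°. The same area therefore supplies more cells towards the poles, but that increases both your numerator and your denominator, and the randomisation accommodates the smaller species lists. If restrictedness is counted in cells, a species at 60° also looks twice as widespread as an equatorial one with the same range area, making it less likely to qualify as rare. That again works against your result.

I'd report the threefold ratio with both percentages beside it, taking its interval from the ratio recalculated in each spatial block resample. My sentence would be: "Occupied 2° cells poleward of 45° were about three times as likely as tropical cells to contain significantly more rare bony fish species than expected for their richness (30% versus 10%, a difference of 20 percentage points; ratio 3.0, 95% spatial block interval X to Y), with rare species defined as those in the top quartile for both geographical restrictedness and trait distinctiveness."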